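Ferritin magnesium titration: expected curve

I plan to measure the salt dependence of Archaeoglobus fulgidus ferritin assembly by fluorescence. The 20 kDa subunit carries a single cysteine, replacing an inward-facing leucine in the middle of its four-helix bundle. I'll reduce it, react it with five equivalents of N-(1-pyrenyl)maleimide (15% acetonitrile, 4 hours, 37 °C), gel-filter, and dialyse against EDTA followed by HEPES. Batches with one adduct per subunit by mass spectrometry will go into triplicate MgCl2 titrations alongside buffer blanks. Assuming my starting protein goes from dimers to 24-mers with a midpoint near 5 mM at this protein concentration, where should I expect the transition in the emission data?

The difficulty is the labelling site. An inward-facing leucine in the middle of the bundle belongs to the hydrophobic core, and pyrenylmaleimide is far too large for the space it leaves. The cysteine will probably react mainly when the bundle opens, so fully labelled batches are likely to contain distorted subunits that assemble poorly or aggregate. Mass spectrometry confirms attachment but says nothing about folding. Even if the fold survived, a buried pyrene would have little reason to sense assembly.

Move the cysteine to an exposed site near an interdimer contact, and check the conjugate by size exclusion with and without magnesium. With this construct, expect flat or drifting emission, probably with no interpretable transition near 5 mM.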